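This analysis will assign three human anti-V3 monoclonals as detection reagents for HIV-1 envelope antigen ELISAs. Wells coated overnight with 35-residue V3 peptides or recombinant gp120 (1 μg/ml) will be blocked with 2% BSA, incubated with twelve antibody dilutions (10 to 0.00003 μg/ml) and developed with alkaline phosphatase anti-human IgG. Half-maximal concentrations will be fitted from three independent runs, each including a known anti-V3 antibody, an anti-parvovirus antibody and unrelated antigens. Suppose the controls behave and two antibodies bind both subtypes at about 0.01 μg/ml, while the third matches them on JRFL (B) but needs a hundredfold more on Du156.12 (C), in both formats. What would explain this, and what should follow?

A half-maximal concentration of 0.01 μg/ml is roughly 70 pM IgG, or 7 fmol in a 100 μl well. Coating supplies about 800 fmol of gp120 or 25,000 fmol of peptide, so even with modest retention, antigen could outnumber antibody. Depletion and bivalent binding may therefore set a floor on the fitted values. That could conceal differences among the strong binders, but could not create a hundredfold loss. The weak value, about 1 μg/ml or 7 nM, lies tenfold below the top dose, where simple binding reaches roughly 90% of its plateau, so it is adequately bracketed.

Plastic could also expose or distort V3, which is often masked on intact virions. To explain this result, however, coating would have to damage one antibody's epitope similarly on both a short peptide and a folded glycoprotein, while sparing the other two. That is unlikely. Masking on virions would matter for neutralization or particle capture, but these reagents are intended to detect antigen in ELISAs.

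The likeliest explanation is a V3 sequence difference affecting the third antibody's contacts. The leading candidate is the crown change from GPGR in JRFL to GPGQ in subtype C, although flanking residues could contribute, and swapped peptides would distinguish these possibilities. The first two antibodies should be assigned as cross-reactive detection reagents for these B and C antigens. The third should be reserved for JRFL-like antigens, since it would badly under-report Du156.12. Further strains should be tested before claiming subtype-wide coverage.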